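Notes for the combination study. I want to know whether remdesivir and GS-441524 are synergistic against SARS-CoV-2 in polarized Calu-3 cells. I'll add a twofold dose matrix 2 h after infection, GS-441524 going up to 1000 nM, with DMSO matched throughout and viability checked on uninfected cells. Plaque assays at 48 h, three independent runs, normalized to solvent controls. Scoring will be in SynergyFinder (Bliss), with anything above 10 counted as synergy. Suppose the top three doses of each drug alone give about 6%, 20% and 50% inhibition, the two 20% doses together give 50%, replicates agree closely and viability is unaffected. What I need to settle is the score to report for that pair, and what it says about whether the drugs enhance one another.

I'll do the arithmetic first. Bliss predicts 1 − (0.8 × 0.8), or 36% inhibition. Observing 50% gives an excess of 14 points, which clears my threshold.

If I called that synergy and proved wrong, where would the mistake be? Close replicates, matched DMSO and normal viability make noise and toxicity unlikely, but none of them tests the reference model. Bliss assumes independent actions. Remdesivir is a prodrug of the monophosphate of GS-441524, and both end up as the same triphosphate acting on the same polymerase. Adding one to the other is much like raising the dose of either.

Is that enough to explain 14 points? My single-drug curves answer this, because doubling either drug's 20% dose gives 50%. If I combined that dose with itself, I would see 50% and score the same 14, although a drug cannot synergize with itself. The steep dose response accounts for the entire excess. Their different activation routes could in principle allow a real interaction, but nothing is left over for one to explain.

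Loewe additivity is the suitable reference here. Each drug is present at half its own 50% dose, so the combination index is 0.5 + 0.5 = 1.

I'll report the Bliss score of +14 as planned, alongside a Loewe excess of about zero and a combination index of about 1. This pair is dose-additive and gives no evidence that the drugs enhance one another. I'll rescore the full matrix with Loewe and include a drug-with-itself matrix as a benchmark.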